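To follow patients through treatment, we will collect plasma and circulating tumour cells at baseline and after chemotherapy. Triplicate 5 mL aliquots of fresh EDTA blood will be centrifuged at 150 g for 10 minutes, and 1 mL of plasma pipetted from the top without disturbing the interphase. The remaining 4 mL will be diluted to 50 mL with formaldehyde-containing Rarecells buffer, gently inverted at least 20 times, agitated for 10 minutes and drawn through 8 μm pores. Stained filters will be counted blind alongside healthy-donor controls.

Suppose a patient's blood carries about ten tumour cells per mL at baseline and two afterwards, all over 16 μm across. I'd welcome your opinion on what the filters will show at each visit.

I'm picturing one tumour cell in the fresh EDTA blood as the spin begins. My first concern is whether it could leave with the plasma. It is at least 16 μm across and denser than plasma by roughly 0.03 g/mL or more, so at 150 g I estimate that it sinks a few tenths of a millimetre per second in clear plasma. Even slowed by red cells, it has ample time to leave the top centimetre and settle towards the interphase. Five mL of blood contains roughly 2.5 to 3 mL of plasma, and only the top 1 mL is taken. The cell stays behind, and everything left goes on to filtration.

Could it be damaged along the way? Ten minutes at 150 g is gentler than many routine cell washes, and it spends that time in its own plasma, cushioned by other cells. Dilution and repeated inversion then disperse the loose layers. Over the next ten minutes the buffer lyses red cells while formaldehyde stabilizes the nucleated ones. A cell already dying after chemotherapy might break up, but with prompt processing I see no reason for losses approaching a fivefold change.

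Finally, my cell meets a pore less than half its diameter. A living cell might deform enough to squeeze through, but this one has been stiffened by fixation and should stay on the membrane while most leukocytes pass.

I therefore expect close to 50 tumour cells per aliquot at baseline and about 10 afterwards, or roughly 150 and 30 across the triplicates, perhaps slightly fewer from ordinary handling. Sampling alone will scatter individual counts by about seven and three cells respectively. I would divide by the original 5 mL, since removing plasma removed essentially no tumour cells. Healthy-donor filters should show some residual leukocytes and no tumour cells, and the patient's roughly 80% fall should be clear.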